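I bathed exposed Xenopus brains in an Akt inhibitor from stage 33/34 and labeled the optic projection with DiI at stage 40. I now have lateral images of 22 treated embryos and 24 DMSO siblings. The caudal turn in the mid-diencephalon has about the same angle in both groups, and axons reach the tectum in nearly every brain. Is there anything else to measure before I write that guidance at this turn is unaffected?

Divide each tract's greatest width beyond the turn by its width at the turn, measuring perpendicular to its course on blinded images. Many axons can halt at the turn while the remainder reach the tectum normally, and your angle and arrival scores describe only that remainder.

Include all well-filled brains with innervated tecta, score zero where axons reach the turn but none pass, and compare with the DMSO siblings, which should be near 1. A lower ratio, with thinning beyond the turn and axons ending at it, indicates a partial stall.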